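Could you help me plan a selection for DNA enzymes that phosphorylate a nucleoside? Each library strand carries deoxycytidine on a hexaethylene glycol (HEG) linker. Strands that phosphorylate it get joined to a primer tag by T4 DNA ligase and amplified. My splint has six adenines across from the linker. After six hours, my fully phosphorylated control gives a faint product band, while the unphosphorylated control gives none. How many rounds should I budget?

Fix the capture step before budgeting rounds, because you are probably losing most of your active strands, and rare ones could vanish in round one.

HEG typically spans about 19 Å. Six stacked adenines span about 29 Å and probably hold the junction out of reach, though that explanation is inferred from yields and geometry. Two bases fit, and surplus thymidines can loop out.

1. Reorder the splint with two unpaired thymidines. If you must keep six positions, use thymidines and incubate for 20 hours. Extra time will barely help the adenines.
2. Combine 3.3 µM phosphorylated control, 4 µM ligase and 1.25 equivalents each of splint and tag at 20°C. Keep ATP at or below 33 µM, since more strands the adenylated intermediate.
3. Follow substrate, adenylate and product on a denaturing gel, aiming for roughly nine-tenths capture in six hours.
4. Check that a mismatched splint gives about a hundredfold less product.

Then measure recovery and unphosphorylated background under your selection conditions. Their ratio sets the best enrichment per round you can budget on.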